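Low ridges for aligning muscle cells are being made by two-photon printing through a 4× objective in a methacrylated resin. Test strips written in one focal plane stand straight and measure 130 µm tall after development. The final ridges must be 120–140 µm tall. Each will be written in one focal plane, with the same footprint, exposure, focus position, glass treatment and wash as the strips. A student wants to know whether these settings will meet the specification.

A strip's height arises when the elongated laser focus cures a band of resin and the solvent removes whatever is too weakly cured to remain.

**1. When would that height be a poor guide to a finished part?**

It can mislead when used to set the distance between stacked layers. Layers that overlap on paper may shrink or come apart during washing, possibly because they meet only at soft margins. The workable distance can be several times smaller, and has to be found by developing tall test blocks in the resin concerned.

**2. Does that concern apply to these ridges?**

It does not, because each ridge is written in one focal plane. There are no joints between layers to fail and no vertical step to choose. The strips already represent the product and have survived the same processing.

**3. What should the student predict and do?**

The student should predict about 130 µm, which is within specification, and print with the existing settings. A routine side view of a few washed ridges is enough to confirm their height.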